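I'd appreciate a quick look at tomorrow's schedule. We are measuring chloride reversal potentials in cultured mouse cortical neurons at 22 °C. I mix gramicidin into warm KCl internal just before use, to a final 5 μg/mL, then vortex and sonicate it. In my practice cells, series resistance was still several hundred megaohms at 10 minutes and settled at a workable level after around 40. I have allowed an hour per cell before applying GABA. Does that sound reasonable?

Your hour is sensible. Abandoning patches that exceed 100 MΩ at 10 minutes makes sense in living mouse cortex with warm, fresh gramicidin at 80 μg/mL, where good ones open quickly. You are using one sixteenth of that concentration on cool cells, so pores should accumulate more slowly, as your practice cells suggest.

Run the schedule as written. Check series resistance every few minutes with a −10 mV pulse, dividing 10 by the peak in nA to get MΩ. While the seal holds, keep waiting, and apply GABA once access is adequate and steady.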